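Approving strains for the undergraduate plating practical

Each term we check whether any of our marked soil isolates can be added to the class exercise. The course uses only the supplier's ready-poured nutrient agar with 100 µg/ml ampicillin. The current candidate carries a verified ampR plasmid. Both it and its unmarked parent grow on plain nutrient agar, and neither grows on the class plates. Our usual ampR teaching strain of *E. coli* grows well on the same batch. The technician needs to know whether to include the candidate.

Results like these arise when a gene gives its host too little protection against a particular drug, at a particular dose, on a particular medium. They mislead when used to reject the gene altogether, since it might work with carbenicillin, at a lower dose or in broth. Here the class plate is the only condition that will ever be used, and it was tested directly. The plain reading stands.

1. Check growth on plain agar. Growth of both isolates shows that the inocula were alive and that the base medium suits them.

2. Check the teaching strain on the class plates. Its growth shows that the batch supports a suitably resistant organism.

3. Approve a candidate only if it grows on those plates and its parent does not, because students must see that contrast. This candidate fails, so leave it out.

4. Skip further titrations, since success with another drug or medium could not change this decision.

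5. Log "not usable on nutrient agar with 100 µg/ml ampicillin", so that later readers know exactly what was assessed.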